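A DNA repeat that is about equally abundant in males and females looks useless for marking a sex chromosome. Yet it may form a conspicuous block on one, because plentiful copies on other chromosomes pull the ratio toward one. Any total can bury a concentrated difference under material that doesn't differ.

**Exercise**

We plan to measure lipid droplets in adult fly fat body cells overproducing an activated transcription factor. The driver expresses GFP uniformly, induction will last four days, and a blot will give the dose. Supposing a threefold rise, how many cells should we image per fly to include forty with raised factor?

**Solution**

The blot sums over cells as sequencing sums over chromosomes. Responding cells match the block, and unchanged cells match the copies elsewhere. Threefold could mean every cell tripling, or a quarter rising ninefold. In the second case, forty cells would include only ten responders, and their droplet changes would look misleadingly weak in the average.

The number therefore can't be fixed yet. A uniform reporter can coexist with patchy accumulation of another protein, although this is known from just one factor. First stain the factor itself under matching conditions, counterstain all nuclei, and score the fraction f exceeding a threshold from uninduced flies. Then image about 40/f cells per fly, or 160 if f is a quarter, and analyse responders separately.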